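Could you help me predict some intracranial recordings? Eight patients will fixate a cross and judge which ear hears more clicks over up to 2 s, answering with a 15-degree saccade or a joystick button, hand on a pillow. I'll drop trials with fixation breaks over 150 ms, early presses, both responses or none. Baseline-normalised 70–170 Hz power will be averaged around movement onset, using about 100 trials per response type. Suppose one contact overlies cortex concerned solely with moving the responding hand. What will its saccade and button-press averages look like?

I start from what 70–170 Hz power tracks, which is mostly population firing close to the contact. Cortex concerned solely with the responding hand should become active as a press is prepared and executed, and have little reason to respond to clicks or eye movements.

Could the hand contract covertly during saccade trials? Rejecting double responses would miss a twitch too weak to press the button. But to produce a comparable average, such twitches would need to be substantial, frequent and aligned with saccade onset. With the hand supported on a pillow, I expect them to be occasional and small. Five trials in a hundred, each with a third of the normal activity, would contribute only about 2% of the press response. Conversely, brief eye movements could survive the fixation rule on button trials, but they would not drive this cortex.

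I also wonder about the electrical spike from the eye muscles, which reaches this frequency band and is locked to saccade onset. It mainly affects contacts near the orbit, such as those at the temporal pole. Over hand cortex it should be negligible with a clean or local reference.

So I expect the button-press average to show a clear power increase, beginning roughly 100–300 ms before movement, peaking around the press and subsiding over several hundred milliseconds, perhaps with some activity at release. The saccade average should stay essentially flat at baseline. About 100 trials of each should make that contrast easy to see.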